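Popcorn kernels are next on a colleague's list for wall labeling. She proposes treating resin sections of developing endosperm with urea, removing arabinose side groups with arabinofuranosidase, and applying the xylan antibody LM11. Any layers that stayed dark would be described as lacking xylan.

That description would be premature. In oat about 26 days after panicle emergence, this enzyme leaves several outer starchy endosperm layers nearly dark that label strongly after NaOH. Popcorn might or might not behave likewise, but if so she would overlook xylan.

She should give an adjacent urea-treated section 0.05 M NaOH for 90 minutes at room temperature, wash until neutral, and label and image it identically. A duplicate should receive xylanase (1 mg/mL, one hour) before blocking. She should keep NaOH if it reveals extra, xylanase-sensitive labeling, and skip it if the maps match.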